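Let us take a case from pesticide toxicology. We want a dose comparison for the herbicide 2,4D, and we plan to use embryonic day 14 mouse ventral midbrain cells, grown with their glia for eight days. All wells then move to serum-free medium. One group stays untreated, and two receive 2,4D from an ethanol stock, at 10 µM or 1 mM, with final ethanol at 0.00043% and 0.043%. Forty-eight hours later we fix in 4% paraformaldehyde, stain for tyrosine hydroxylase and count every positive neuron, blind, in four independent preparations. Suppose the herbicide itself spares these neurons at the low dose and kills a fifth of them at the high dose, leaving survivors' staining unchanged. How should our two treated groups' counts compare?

We should count about 20% fewer tyrosine hydroxylase-positive neurons at 1 mM than at 10 µM, with the low-dose group matching the untreated wells. If a preparation gives 500 neurons per untreated well, we expect roughly 500 and 400.

The high-dose wells also receive a hundred times more ethanol, so we might ask whether the solvent adds to the loss. However, 0.043% by volume is only about 7 mM, and the low dose brings about 0.07 mM. Killing cultured neurons over two days generally takes several tens to hundreds of millimolar, so neither amount should noticeably change our counts.

All wells share the move to serum-free medium, so any background loss from that step applies to each group. Because survivors stain normally, a missing positive cell represents a dead neuron, and blind counting of whole wells keeps our selection out of the result. The four preparations will differ in yield, but within each we expect a high-to-low ratio near 0.8, reflecting the toxicity of 2,4D.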